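Turn a wheat leaf over and an infrared index can say that it has become wetter. The leaf has only one water content, so the difference probably comes from structure or composition, which also affect the wavelengths being compared.

My other reading was on protein interaction predictors. Proteins bind themselves far more often than they bind a random partner, so software that favours self-pairs earns excellent accuracy while discovering hardly any partners. In each case, something incidental gets into the number and takes over its interpretation. Now for the cord project.

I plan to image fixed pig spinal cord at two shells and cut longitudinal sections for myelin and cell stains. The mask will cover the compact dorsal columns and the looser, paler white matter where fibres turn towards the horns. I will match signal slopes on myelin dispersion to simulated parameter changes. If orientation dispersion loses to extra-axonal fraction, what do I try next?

My samples also differ in more than the property I am naming, and a slope cannot tell which difference produced it. Myelin density could be my leaf structure or my self-pairs, making turning fibres read as sparse ones. I can keep to one leaf face or set self-pairs aside, but every voxel has a density, so I need an adjustment.

In macaque brain, density falls so closely with rising dispersion that the unadjusted slope points firmly to axons being replaced by extra-axonal space. Little separates those explanations except a small change in spherical mean. For cord I only suspect this, so I will inspect the stain correlations first. Then I will fit all centred stain metrics together, with an intercept, and rescore. If density was responsible, the mean shifts should shrink towards zero and the winner should change.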